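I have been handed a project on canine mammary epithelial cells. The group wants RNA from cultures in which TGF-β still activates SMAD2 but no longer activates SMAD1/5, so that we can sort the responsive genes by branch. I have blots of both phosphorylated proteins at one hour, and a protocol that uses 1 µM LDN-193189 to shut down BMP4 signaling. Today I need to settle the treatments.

I cannot simply borrow the BMP4 recipe, because that dose only partly suppresses SMAD1/5 phosphorylation after TGF-β. Possibly the inhibited ACVR1 still presents SMAD1/5 to TGFBR1. Genes sustained by the leftover signal would land in the wrong category. I will keep 1 µM LDN-193189 and add 0.125–0.25 µM SB-431542, which should remove the remainder while largely sparing SMAD2. Those doses come from human and mouse lines, so before collecting RNA I will titrate for the least SB-431542 that brings phospho-SMAD1/5 to baseline in the mixture, with phospho-SMAD2 nearly intact.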